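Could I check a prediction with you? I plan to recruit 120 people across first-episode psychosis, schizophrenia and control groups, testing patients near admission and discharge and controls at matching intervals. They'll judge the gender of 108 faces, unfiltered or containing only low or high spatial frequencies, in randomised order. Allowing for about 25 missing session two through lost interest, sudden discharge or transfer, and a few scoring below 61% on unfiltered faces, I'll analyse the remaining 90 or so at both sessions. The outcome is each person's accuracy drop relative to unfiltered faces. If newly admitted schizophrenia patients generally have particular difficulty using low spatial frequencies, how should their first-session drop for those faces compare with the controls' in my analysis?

I notice that the first-session comparison will include only people who also return, so I should ask whether losing about a quarter of the sample could remove the effect. Sudden discharge might take away milder patients, while transfer or lost interest might take away more impaired ones. Those losses need not be random, but they pull in different directions, and none selects directly on the use of low spatial frequencies. If the difficulty is general among newly admitted patients, those who remain will still have it. To erase it, the deficit would have to be concentrated in those who leave, which goes against the premise.

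I also wonder about the 61% cutoff and the room left for accuracy to fall. With chance at 50%, someone scoring 62% on unfiltered faces can lose only about 12 points, so many patients near that cutoff could compress the group's drop. But judging gender from unfiltered faces is usually easy, and I would expect most retained patients to score well above it. Excluding a few near chance removes people whose drops would say little anyway. Selecting on the unfiltered score can slightly inflate the drop for borderline participants, but too few are involved for that to drive the comparison.

So I would expect the schizophrenia patients in your analysis to show a larger first-session accuracy drop for low-spatial-frequency faces than the controls. Restricting the analysis to completers costs some precision and may shift the size of the difference, but is unlikely to change its direction. Since the people who leave will already have first-session scores, you can check that shift directly by repeating the comparison with them included.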